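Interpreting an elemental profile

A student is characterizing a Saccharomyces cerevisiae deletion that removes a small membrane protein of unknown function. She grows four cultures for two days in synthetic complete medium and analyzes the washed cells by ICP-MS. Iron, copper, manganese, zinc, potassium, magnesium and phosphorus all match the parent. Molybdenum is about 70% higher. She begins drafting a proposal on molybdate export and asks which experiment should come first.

Molybdenum has risen alone in an organism that has no need for it. In nutrient-sufficient yeast, this can be the whole elemental signature of defective high-affinity iron uptake, with Fe, Cu, Co, Mn and Zn statistically unchanged. Her first hypothesis should therefore be iron deficiency, possibly through poor copper supply, since the uptake oxidase Fet3 requires copper.

The Mo-only pattern comes from a single screen in synthetic medium, and its mechanism is unknown. Other laboratories find low Fe or Cu in uptake mutants, so either would also have been grounds for suspicion. She should verify the response with fet3Δ, ftr1Δ, ctr1Δ and iron-limited parent cells.

Before any molybdate transport assay, she should measure growth under iron chelation and induction of the iron regulon. She should then add iron and copper separately to see whether growth and Mo return to normal, recording spent-medium pH because acidification might promote molybdate adsorption.

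The chief rival explanation is mitochondrial dysfunction. Low K and Mn would favor it, but some mitochondrial mutants raise Mo alone, so she also needs glycerol plates with and without each supplement.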